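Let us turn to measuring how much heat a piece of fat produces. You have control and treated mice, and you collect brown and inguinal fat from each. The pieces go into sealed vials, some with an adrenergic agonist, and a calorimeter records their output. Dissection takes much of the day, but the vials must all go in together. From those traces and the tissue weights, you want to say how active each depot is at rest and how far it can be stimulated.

A hasty experiment would understate resting heat and overstate stimulation, because almost everyone puts the waiting tissue on ice. Chilling lowers basal output in both depots. For brown fat, you can lose about half, even in the mitochondrial buffer BIOPS and even after rewarming. Yet that brown fat still reaches its usual output with isoproterenol. You divide by a smaller baseline, see a splendid response, and wrongly conclude that nothing was harmed.

We do not know the mechanism. Resting heat probably needs signaling and fuel supply as well as sound mitochondria. Fortunately, you do not need the ice. Keep these tissues warm and fed, and they can wait six hours with no detectable drop.

So, first, have your medium at 37 °C before you begin. Use high-glucose DMEM with HEPES, stabilized glutamine and 1% bovine serum albumin.

Second, cut brown pieces of around 4–22 mg and white pieces of around 40–175 mg, sticking to one inguinal region. Drop them into that medium immediately and keep it at temperature. Spread your groups evenly through the dissection order, and stay within six hours.

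Third, weigh and load. You want comparable oxygen in every vial, so keep tissue plus assay DMEM constant. Count a milligram as a microliter, and for a 200 µL fill, subtract the mass from 200 to get your medium volume.

Fourth, add the agonist, seal, and give the system about 45 minutes to settle. Subtract your medium-only blanks, divide by mass, and compare one common stretch before the cumulative curves plateau.

Finally, test the wait itself, because the evidence is sparse enough to hide a modest loss. Run your earliest tissue beside comparable tissue harvested at the last moment. For each depot, divide held basal heat per gram by fresh, and look at the confidence interval. And please do not assume that any of this covers room temperature, overnight holds or human biopsies.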